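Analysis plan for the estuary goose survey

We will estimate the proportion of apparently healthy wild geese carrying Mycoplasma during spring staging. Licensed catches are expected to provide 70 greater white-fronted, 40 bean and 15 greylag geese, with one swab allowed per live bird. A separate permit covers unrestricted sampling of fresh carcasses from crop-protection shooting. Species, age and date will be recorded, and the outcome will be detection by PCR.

Every live bird will be swabbed in the cloaca. Goose mycoplasmas occupy this site even in healthy, free-living hosts, and the throat sampling customary for chickens could understate carriage roughly tenfold.

Sterile synthetic swabs will be gently rotated on the mucosa at a depth of 1–2 cm, cooled in PCR-compatible medium and stored at −20 °C or below from the day of capture. Screening will use genus-specific 16S rRNA PCR with an internal amplification control. Positives will be assayed for M. anserisalpingitidis before M. anseris, M. anatis and M. cloacale. Unassigned samples will remain positive and undergo 16S sequencing, while partial rpoB sequencing will verify selected M. anserisalpingitidis calls.

The estimate will be birds positive divided by birds tested, for each host and site, with no inference about disease or spread. Because the site preference rests on few data, particularly for greylags, carcasses will be swabbed in both cloaca and oropharynx. We will compare cloaca-only with oropharynx-only positives to check it locally.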